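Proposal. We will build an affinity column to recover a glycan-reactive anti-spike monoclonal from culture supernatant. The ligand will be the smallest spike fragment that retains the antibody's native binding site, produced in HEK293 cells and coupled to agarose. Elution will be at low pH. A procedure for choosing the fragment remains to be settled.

Review. Seeking the smallest piece invites stepwise trimming, abandoning each branch that fails. Yet binding can vanish at an intermediate size and return at a smaller one, perhaps through altered exposure or glycan processing; the cause is unsettled. Here, stopping at a negative S1 could cost you an excellent ligand.

Specifically, an antibody that fails on S1 can bind its N-terminal domain strongly, even from the same host. Please screen purchased N-terminal and receptor-binding domains together with S1, S2 and trimer.

Because you want the native site, a positive domain needs verification: it might bind through glycans irrelevant on whole spike. Delete each of its N-linked sites, complex-type included, and titrate the mutants. Adopt the ligand once the candidate knockouts, tested alone and in combination, also reduce binding to soluble trimer.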